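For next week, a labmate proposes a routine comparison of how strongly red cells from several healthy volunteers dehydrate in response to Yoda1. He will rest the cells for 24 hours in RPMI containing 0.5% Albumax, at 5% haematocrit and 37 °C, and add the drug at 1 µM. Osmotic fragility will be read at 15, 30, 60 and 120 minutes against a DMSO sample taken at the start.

Extend the series to 6 and 24 hours, and take a DMSO sample for every donor at every time. All four proposed readings fall within the first 3 hours or so, when treated and vehicle curves overlap in this medium. Dehydration emerges at about 6 hours, long after calcium and shape respond, so his volunteers would all look unresponsive. Matching the controls also separates the drug's effect from drift during culture.

He should include a condition that responds quickly. Fresh, washed cells at 2.5% haematocrit in 149 mM NaCl, 4 mM KCl, 2 mM CaCl2 and 2 mM HEPES, pH 7.4, need just 30 minutes with 1 µM Yoda1 at 37 °C. Movement toward lower tonicity relative to DMSO shows that the stock and assay work, although it leaves drug availability in the cultures an open question.

Most of the early readings can go, provided he keeps one wherever he runs a functional assay. With those changes he should proceed, comparing donors on their 6- and 24-hour shifts.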